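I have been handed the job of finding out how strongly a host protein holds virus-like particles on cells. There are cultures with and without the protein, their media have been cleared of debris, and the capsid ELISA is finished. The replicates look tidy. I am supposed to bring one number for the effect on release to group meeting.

What does my ELISA count? It sees free capsid too, and once particles are held back, that could be most of the signal. Fivefold in medium might conceal twentyfold or more in particles, so my present ratio is probably a floor. Labs disagree on this, so I should check our cultures. I will save some input, spin equal volumes at 23,000 g for three hours, and verify that pellet plus supernatant accounts for the input. Then I will report permissive over restricted pellet antigen, adjusted for cellular Gag.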